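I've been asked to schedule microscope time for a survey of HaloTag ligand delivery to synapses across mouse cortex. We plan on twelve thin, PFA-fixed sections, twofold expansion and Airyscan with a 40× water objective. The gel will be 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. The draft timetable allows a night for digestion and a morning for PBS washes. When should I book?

Before counting hours, I should decide which steps belong. The longest one dismantles the material through which our tracer is secured. When a tether is cut, whatever hangs from it can drift off, and afterwards that looks just like something that never arrived.

Here the tether is protein, and arrival is the whole question. Digestion could release bound ligand and have us report poor delivery, perhaps raising a dose that was already adequate. Hot SDS carries a similar risk, and more sections wouldn't average away a downward bias.

So I'll delete the overnight step. With light anchoring, this particular gel can take unsoftened brain to about twofold in pure water, without cracks or excess swelling. PBS would leave it smaller than we need.

That leaves 1 hour in 0.033 mg/ml acryloyl-X, 30 minutes in gel solution on ice, 1 hour polymerizing at 37°C, and three 1-hour water washes. The total is five and a half hours plus handling, so an early start allows late-afternoon imaging.

Labs disagree about how well intact tissue tolerates water, so I'll first book a morning and an afternoon slot for one section. Its before-and-after images should show landmarks twice as far apart, no damage, and comparable summed fluorescence above background. If they do, I'll confirm afternoon bookings for the other eleven.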